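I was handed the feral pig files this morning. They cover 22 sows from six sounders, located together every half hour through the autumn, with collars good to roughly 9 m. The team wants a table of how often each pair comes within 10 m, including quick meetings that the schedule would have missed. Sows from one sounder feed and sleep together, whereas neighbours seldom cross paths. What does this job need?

I can interpolate each sow's track to uncover rare meetings, but independent smoothing may nudge companions beyond 10 m and hold them there. Sounder-mates have plenty of contacts to lose, possibly more than they gain. So I'll score each half hour once if any minute is close, then compare daily rates against raw ones for every pair, within and between sounders. Even that lenient rule won't guarantee recovery. Wherever rates drop, I'll inspect predicted separations at the observed contacts and put both rates in the table.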